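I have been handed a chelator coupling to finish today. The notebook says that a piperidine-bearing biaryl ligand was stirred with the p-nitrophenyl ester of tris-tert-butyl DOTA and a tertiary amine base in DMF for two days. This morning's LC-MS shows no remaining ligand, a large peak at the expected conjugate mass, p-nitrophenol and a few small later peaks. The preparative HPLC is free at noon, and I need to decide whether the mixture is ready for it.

Could any product be hiding in those later peaks? That happens with the p-nitrophenyl ester of unprotected DOTA, where the conjugate can carry one to three extra nitrophenyl groups, presumably on its free acids. About 3 hours at 70 °C before purification converts those adducts into product. My reagent, however, is the tris-tert-butyl version. Its other three acids are blocked, so the adducts are not expected and heating has nothing to recover. I will concentrate the mixture, purify the main peak at noon and then remove the tert-butyl groups as usual.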